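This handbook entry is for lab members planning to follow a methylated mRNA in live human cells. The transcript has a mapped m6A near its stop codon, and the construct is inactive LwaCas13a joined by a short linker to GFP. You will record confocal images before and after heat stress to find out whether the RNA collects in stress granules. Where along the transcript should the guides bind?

The usual first choice is a set of accessible, transcript-specific sites, and it is correct for this job. Covering the m6A matters when short-linker Cas13a carries the isolated ALKBH5 catalytic domain, because adjacent guides can then fail to lower methylation. This construct carries GFP, which only needs to be bound to the RNA.

1. Shortlist several spacers in regions predicted to be unstructured, because the guide must be able to pair with its target.
2. Discard spacers with close matches in other transcripts, since those could label the wrong RNA.
3. Image a non-targeting guide under identical conditions, including heat stress, to reveal any granule accumulation of the fusion itself.
4. Keep expression low, because unbound fusion adds background fluorescence.
5. Compare the signal with RNA FISH and a granule marker in fixed cells, to confirm what is being labelled and where.

Keep the guides that agree best with FISH and give the clearest signal, whatever their distance from the m6A.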